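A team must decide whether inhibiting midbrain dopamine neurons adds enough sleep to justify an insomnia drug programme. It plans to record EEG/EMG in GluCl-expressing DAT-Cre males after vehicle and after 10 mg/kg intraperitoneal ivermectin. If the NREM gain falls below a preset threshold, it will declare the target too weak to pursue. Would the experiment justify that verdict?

It would not. The observed gain equals the sleep added by silencing minus the sleep removed by ivermectin itself. At 10 mg/kg, the drug reduces NREM and REM in these males even without functional GluCl, so a useful target could miss the threshold.

Isolating the first term requires mice that experience only the second. Start at 5 mg/kg, include controls carrying just the β subunit, and record both groups for four days after vehicle and after drug. Apply the threshold to the two-subunit group's NREM change minus the controls' change.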